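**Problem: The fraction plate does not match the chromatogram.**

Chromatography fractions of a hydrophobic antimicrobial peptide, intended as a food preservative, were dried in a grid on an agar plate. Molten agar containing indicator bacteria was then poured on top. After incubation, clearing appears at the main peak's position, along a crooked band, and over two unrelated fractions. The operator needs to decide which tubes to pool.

**Likely cause:** Peptide that barely enters agar may be carried across it during pouring. Distant clearing can therefore be real activity from another fraction, and pooling by grid position could include inactive tubes.

**Remedy:** Let a fresh seeded layer solidify, then apply about 5 µl of each fraction in serial dilution, with matching solvent controls. Pool only fractions that inhibit where applied, beyond any solvent effect.

**Check:** This transport is inferred from patterns. Repeat the original procedure with one fraction per plate and a blank, varying the pouring direction to see whether the bands follow.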